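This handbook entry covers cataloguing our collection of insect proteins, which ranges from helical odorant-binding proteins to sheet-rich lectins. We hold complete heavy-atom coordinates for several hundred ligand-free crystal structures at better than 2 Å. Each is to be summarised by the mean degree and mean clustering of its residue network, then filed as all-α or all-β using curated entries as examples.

1. Restrict links to the pairs below, because the link definition largely determines success. Customary 7–8.5 Å Cα networks blur the classes, and their useful window near 5.5 Å is gone by 5.0 Å. Chemical links tolerate a wider range.
   - Join consecutive residues.
   - Join main-chain or side-chain hydrogen-bond donors and acceptors within 3.8 Å.
   - Join hydrophobic residues with side-chain carbons within 5.0 Å.
   - Join oppositely charged residues with side-chain nitrogen and oxygen within 6.0 Å.
   - Join disulfide sulfurs within 2.2 Å.
2. Exclude other heavy-atom contacts, because admitting them all loses the separation.
3. Average each residue's degree d and clustering 2t/[d(d−1)], where t counts links among its neighbours. Fit a logistic regression on both averages, since both run higher in all-α proteins.
4. Tune the hydrogen-bond distance first, using training data, because it matters most. Expect roughly 3.4–5.0 Å to work and 3.2 Å to fail.
5. Score each class on untouched families, because tuning inflates apparent accuracy.
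6. File mixed folds by other means, as they overlap both classes.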